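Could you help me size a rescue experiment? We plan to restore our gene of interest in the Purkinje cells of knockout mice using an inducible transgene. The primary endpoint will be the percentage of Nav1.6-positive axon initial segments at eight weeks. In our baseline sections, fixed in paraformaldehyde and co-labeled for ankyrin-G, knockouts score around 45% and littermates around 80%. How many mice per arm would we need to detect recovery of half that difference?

Your sample size depends on a gap that may not exist, so the first job is to confirm the baseline. Healthy littermates should be almost uniformly positive. Paraformaldehyde fixation or a poor antibody can produce false negatives, sometimes more in one genotype, and with glyoxal and a better antibody the knockouts might be almost uniformly positive as well. At present you have not established even a partial reduction.

1. Set aside a few untreated mice of each genotype. Perfuse with PBS and then pH 5.0 fixative containing 3% glyoxal, 0.75% acetic acid and 20% ethanol. Continue fixing overnight.
2. Cryoprotect on successive nights in 10% and 30% sucrose, then prepare 20 µm cryosections from OCT blocks.
3. After rehydration, block for a minimum of two hours (10% goat serum, 0.3% Triton X-100, 0.1 M phosphate buffer).
4. Titrate candidate Nav1.6 antibodies on littermate sections until nearly every segment labels. Stain both genotypes for Nav1.6 and Kv1.2 overnight, at room temperature, in blocking buffer.
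5. Give three ten-minute washes, two hours in secondaries, and three more ten-minute washes before mounting.
6. Verify that knockouts retain Kv1.2-positive pinceaux, and use these sleeves of basket cell terminals to identify the segments. Ankyrin-G is too abundant in the granule layer for easy identification.
7. Score each animal as 100 × Nav1.6-positive segments / segments identified by Kv1.2.

If a deficit survives, base the power calculation on half the new gap and the new between-animal variance. If it closes, this endpoint has nothing to rescue. Pilot sodium current recordings instead, since current can fall while the positive fraction stays normal.

Please do not apply a correction factor to the old counts. The size of any paraformaldehyde bias is unknown, and measuring it would require both fixatives with antibody and landmark held constant.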